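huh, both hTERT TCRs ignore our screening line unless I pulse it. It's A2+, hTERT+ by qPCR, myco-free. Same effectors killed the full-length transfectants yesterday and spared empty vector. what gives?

Most likely your line doesn't naturally display enough hTERT peptide. Pulsing shows its A2 works, and the transfectants show the epitope can be processed when overexpressed. Endogenous hTERT is scarce, though, and qPCR can be positive with very little protein, partly because it often counts splice variants. The other candidate is poor processing in this particular line, such as low TAP or a different proteasome mix.

To separate them, put full-length hTERT into the screening line itself, if that wasn't yesterday's host. Test it alongside the parental cells, each with and without IFN-γ (about 200 U/mL for 48 hours, then washed), keeping a pulsed control. Rescue by hTERT alone points to antigen supply, while rescue by IFN-γ suggests limiting processing or HLA. If neither works despite good expression, switch lines.

Run a peptide titration from 1 µM to 1 pM too, since a saturating pulse hides modest avidity. If the TCRs need tens of nanomolar or more, try CD8-enriched effectors with the endogenous TCR knocked out, or find stronger receptors.

Before committing to either TCR, test three or four other A2+, telomerase-active lines with an A2-blocking control. If all are negative, I'd change TCR or epitope, especially if yours is 540-548, whose natural presentation on tumors is disputed.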